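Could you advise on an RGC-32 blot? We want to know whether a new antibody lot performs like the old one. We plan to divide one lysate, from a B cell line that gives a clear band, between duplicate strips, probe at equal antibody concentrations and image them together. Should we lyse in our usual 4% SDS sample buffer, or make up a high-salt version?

Unequal exposure is the obvious concern, but imaging the strips together removes it.

You will be reading band strength after an extraction of unknown efficiency. Whatever an extraction misses goes uncounted, which misleads you if you take the signal as a measure of what the cells contain. That happens with RGC-32: B cell lines that look negative in 4% SDS can show a band once 300 mM NaCl is included.

Your question, though, concerns the antibodies, and both strips come from one tube. Some RGC-32 may well be missed, but each lot meets the same amount of antigen, so the loss cannot favour either. Use your usual buffer, load equal volumes, and compare the bands at an unsaturated exposure.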